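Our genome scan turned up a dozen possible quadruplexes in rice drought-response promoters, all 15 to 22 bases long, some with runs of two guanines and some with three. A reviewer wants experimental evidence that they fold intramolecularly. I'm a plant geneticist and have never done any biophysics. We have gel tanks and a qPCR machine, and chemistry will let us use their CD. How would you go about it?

I'd use CD to show that they fold, then melting at two concentrations, supported by a native gel, to show that they do so intramolecularly.

1. Order all twelve, plus controls with the guanine runs disrupted. Include a known intramolecular quadruplex, such as the human telomeric oligo.
2. Make 5 µM solutions in 10 mM lithium cacodylate, pH 7 (it contains arsenic, so lithium phosphate is a safer option), with 100 mM KCl or LiCl. Heat at 95°C for five minutes and cool slowly.
3. Scan from 220 to 320 nm in a 1 cm cuvette, subtracting buffer. A peak near 264 nm with a trough near 240 suggests a parallel fold, while a peak near 295 suggests antiparallel or hybrid. Look for a stronger signal in potassium that the mutants lose.
4. Melt the positives in the CD at 0.5°C per minute, at 5 and 50 µM (using a 1 mm cuvette for the latter). An unchanged melting temperature, with matching cooling curves, is your key evidence.
5. Run a cold 15 to 20% native acrylamide gel with 20 mM KCl in gel and buffer, staining with SYBR Gold. Monomers usually outrun their mutants. With two-guanine runs, though, loop arrangement alone may put a monomer slightly behind the unfolded strand, where dimers also run, so let step 4 decide those cases.

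Two-guanine candidates may be weak or form dimers, so start melts near 5°C. If CD time is scarce, your qPCR machine can melt dual-labelled oligos, though labels cost more and can alter stability.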